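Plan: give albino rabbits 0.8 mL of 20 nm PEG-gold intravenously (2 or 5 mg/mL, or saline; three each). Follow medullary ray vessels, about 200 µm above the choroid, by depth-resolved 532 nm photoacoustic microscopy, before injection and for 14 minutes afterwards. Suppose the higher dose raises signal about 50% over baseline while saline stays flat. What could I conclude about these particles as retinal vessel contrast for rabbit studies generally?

Pigmented rabbits differ from these animals in having melanin that absorbs strongly at 532 nm. However, it lies in the pigment epithelium and choroid, behind the medullary ray vessels, so light reaches the vessels first. A 200 µm separation delays the melanin signal by roughly 130 ns, several times a typical axial resolution of tens of micrometres. Swamping is therefore unlikely with depth gating. Albino eyes also backscatter more light, but this scales baseline and post-injection signals alike and largely cancels in their ratio.

Saline controls for injection volume and drift, but not for responses to the particles. Roughly, 4 mg of gold in 200 mL of blood adds only about 1% or less to haemoglobin's absorption. A 50% rise would therefore suggest something beyond freely circulating absorbers, such as local accumulation, nonlinear signal generation or altered vessel filling. Comparing vessel diameters in the same images would help distinguish these.

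The result would support the higher dose enhancing medullary ray vessel signal over the 14 minutes observed, with the mechanism left open. That enhancement should carry over to pigmented rabbits under depth-resolved imaging, though its exact size may differ. It would not establish performance for choroidal vessels, which lie among and beneath the melanin.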